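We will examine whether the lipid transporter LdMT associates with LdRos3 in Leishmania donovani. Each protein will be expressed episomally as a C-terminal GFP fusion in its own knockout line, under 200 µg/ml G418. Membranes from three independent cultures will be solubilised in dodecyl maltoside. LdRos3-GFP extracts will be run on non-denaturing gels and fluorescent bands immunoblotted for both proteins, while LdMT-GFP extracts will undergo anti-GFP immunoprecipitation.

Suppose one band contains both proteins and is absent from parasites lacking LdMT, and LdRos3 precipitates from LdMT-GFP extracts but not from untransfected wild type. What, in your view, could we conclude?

Both experiments use a roughly 27 kDa GFP tag, which could disturb folding or targeting. Such damage would mainly explain a lost interaction, however, and here the result is positive. The tag also sits on a different partner in each experiment, so each fusion associates with the other, untagged protein. An artefact would have to create the same pairing twice, which is unlikely. The band's dependence on LdMT argues against chance co-migration, and the wild-type control excludes LdRos3 simply sticking to the beads. You could conclude that LdMT and LdRos3 belong to the same membrane complex, stable enough to survive solubilisation in dodecyl maltoside.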